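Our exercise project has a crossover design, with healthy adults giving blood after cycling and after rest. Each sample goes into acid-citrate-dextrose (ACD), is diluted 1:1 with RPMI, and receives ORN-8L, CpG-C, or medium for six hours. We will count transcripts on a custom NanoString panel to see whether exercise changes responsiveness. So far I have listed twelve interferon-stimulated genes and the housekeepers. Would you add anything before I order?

Add IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, and make them your primary endpoint. In blood handled this way, your two oligonucleotides are likely to induce IL-1/NF-κB genes without the interferon seen in isolated mononuclear cells, so your current panel could miss the response.

For an interferon endpoint, add a well containing the small molecule R837 or R848. Score the two gene sets separately against each visit's medium well.

Labs do not all see this pattern, so before ordering, check by qPCR with both oligonucleotides titrated in donor-matched blood and mononuclear cells.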